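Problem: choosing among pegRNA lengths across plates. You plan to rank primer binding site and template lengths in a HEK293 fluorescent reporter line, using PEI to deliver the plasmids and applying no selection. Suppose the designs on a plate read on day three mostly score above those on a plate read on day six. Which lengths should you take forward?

Diagnosis: Reading day is confounded with design. Under these conditions, edited percentages sink considerably after 72 hours, with PEI giving an especially large loss. This happens even though the correction is heritable and carries no lasting growth cost, so good guides on the later plate can look weak.

Fix: Repeat the panel with FuGENE 6, TransIT-LT1 or Lipofectamine LTX. These boost editing and soften the decline without stopping it. Read replicates of every design at 72 hours and on one shared harvest day, then advance the lengths that lead at harvest.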